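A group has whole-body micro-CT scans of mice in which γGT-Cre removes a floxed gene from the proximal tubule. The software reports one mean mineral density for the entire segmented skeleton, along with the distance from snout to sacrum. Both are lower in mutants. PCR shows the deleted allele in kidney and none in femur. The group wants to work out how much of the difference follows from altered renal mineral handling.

Start with what the scanner averages. If vertebrae make up a fraction w of segmented bone volume, then

D(total) = w × D(vertebrae) + (1 − w) × D(other bones).

Likewise, body length is roughly head length plus the summed heights of vertebrae and discs. Wedged or fused vertebrae can therefore shorten the animal and shift mean density while every limb stays normal.

Next, consider how deletion spreads. A cell that briefly expresses Cre passes the deletion to all its descendants. Vertebrae descend from somites, spinal cord from neural tube, and femur from lateral plate mesoderm. Femoral PCR thus cannot clear the vertebral term, and γGT-Cre can indeed recombine in spine while long bone tests negative.

It follows that each term needs its own test. Run excision PCR on spine from several mice, inspect the scans for vertebral and tail malformations, and recalculate density by region. If spine is positive, both original readouts may be confounded. Base the renal argument on excision-negative limbs, supported by mineral and hormone measurements.

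Evidence that spinal excision causes deformities is thin, so check attribution with an independent proximal tubule driver.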